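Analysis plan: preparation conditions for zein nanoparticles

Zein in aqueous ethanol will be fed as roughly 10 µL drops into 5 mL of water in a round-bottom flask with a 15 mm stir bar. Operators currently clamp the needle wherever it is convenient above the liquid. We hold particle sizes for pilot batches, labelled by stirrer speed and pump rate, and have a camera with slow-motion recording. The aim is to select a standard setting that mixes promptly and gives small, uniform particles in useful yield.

The distance from needle to liquid is unrecorded, and it may matter as much as the speed. A fall of a few centimetres can shorten mixing roughly five- to eightfold, whereas doubling rpm gives about three- to fivefold. Under weak stirring, the fall may bring no benefit. We will therefore vary both together and will not attribute pilot differences to speed alone.

1. We will cross heights of 0, 1.5 and 3.5 cm with 200, 400 and 800 rpm. The needle will be clamped, with height measured from the liquid surface.

2. The flask will be backlit in a flat-sided water bath to limit reflections.

3. We will acidify a solution of methyl red and thymol blue, then add one drop containing equivalent base. Each combination will be filmed at least four times at 240 frames per second.

4. For every frame, we will compute the standard deviation of normalised green intensity in one fixed region. Its average over the last ten frames defines the mixed value. Mixing time runs from drop contact until the trace completes 95% of its approach to that value.

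5. We will report means and standard deviations for all nine combinations, assessing height separately at each speed. Scatter can reach several seconds, and settings that differ by less than their scatter will remain unranked.

6. We will prepare zein batches at fast and intermediate settings and measure size, polydispersity and yield. These decide the choice, because the quickest mixing can sacrifice recovery. Needle wall shear rate, 32Q/(πd³) for flow rate Q and bore diameter d, will stay constant, since shear can start some proteins assembling before they mix.

The expected factors rest on narrow evidence, and the indicator only stands in for the real feed. We will recheck mixing in the process solvent and during sustained feeding before writing both height and speed into the protocol.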